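An acceptance rule based on typical positives misses real ones that look different. Root DNA prepared with a soil kit can have dreadful absorbance ratios and still amplify, because the absorbing impurities need not hinder polymerase. A purity cutoff labels that usable DNA useless.

Disease-associated prion protein is recognised by surviving digestion and shifting to a smaller size. Dried on steel, it can survive without shifting, possibly because attachment shields it. Insisting on the shift labels contaminated steel clean. In both cases, failing the rule is mistaken for lacking the property.

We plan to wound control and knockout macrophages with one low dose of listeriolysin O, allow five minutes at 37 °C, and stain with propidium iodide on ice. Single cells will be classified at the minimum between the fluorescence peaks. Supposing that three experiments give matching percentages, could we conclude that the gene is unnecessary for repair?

That would argue only against gross failure under these conditions. Bright staining stands in for leakiness, as ratios do for usability and band shifts for contamination. Incompletely sealed macrophages might stain weakly, inflating the knockout's apparent recovery. This can occur in streptolysin-treated fibroblasts, but reports conflict, and here it remains a suspicion. Slow cells may also catch up, so test timing as well as gating.

1. Titrate the toxin through doses where controls begin to fail.
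2. Compare one to two minutes of repair with five, chilling before staining.
3. Gate just above the no-toxin peak, checking each genotype's baseline.
4. Verify similar permeabilisation without calcium.
5. Inspect overlays for a right-shifted dim peak, and tabulate intermediate and bright cells at each dose.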